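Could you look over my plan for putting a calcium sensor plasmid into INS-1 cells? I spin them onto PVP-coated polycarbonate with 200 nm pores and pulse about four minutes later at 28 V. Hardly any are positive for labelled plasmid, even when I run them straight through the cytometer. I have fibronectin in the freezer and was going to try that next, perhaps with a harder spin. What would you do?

I would try alumina first. Spinning puts cells on the membrane, but they probably need to adhere quickly to seal its pores. At your delay, PVP-coated and bare polycarbonate deliver poorly, and I would not count on a harder spin. Fibronectin seems not to help this soon either, although that evidence is thin, so include it as a candidate.

Ask a cleanroom for about 12 nm of alumina by atomic layer deposition at 90 °C, on membranes with roughly 0.6% porosity. Test these beside PVP and fibronectin, keeping your four-minute delay.

Spin 2,700 cells/mm² at 200g for one minute onto each, then place them on 0.2 mg/ml labelled plasmid in water. Give two 40-second trains of 28 V, 200 µs pulses at 40 Hz across a 0.5 mm gap. Include untreated and plasmid-free pulsed controls.

Read the label immediately, where I expect a large gain on alumina. Then reseed known numbers and check expression and absolute counts at 48 hours. If cells disappear only with plasmid, try a lower concentration.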